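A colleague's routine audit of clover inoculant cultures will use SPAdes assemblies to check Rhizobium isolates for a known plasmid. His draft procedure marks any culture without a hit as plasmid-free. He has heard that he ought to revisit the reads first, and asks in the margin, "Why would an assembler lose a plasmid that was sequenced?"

The mechanism is unknown, though assembly quality is one possible explanation. In E. coli, SPAdes can drop whole plasmids from contigs and graph despite sufficient reads, and plasmidSPAdes recovers about half. He should not assume Rhizobium is exempt, and revisiting reads helps whichever analysis step is responsible.

For cultures without hits, he should remove adapters, trim at Phred 20, run default plasmidSPAdes and align its bins with QUAST, accepting 2 × aligned length / (plasmid length + bin length) ≥ 0.95. He should map the remaining cultures' reads, reporting "not detected in the reads" where plasmid-specific regions are uncovered despite good chromosomal depth.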